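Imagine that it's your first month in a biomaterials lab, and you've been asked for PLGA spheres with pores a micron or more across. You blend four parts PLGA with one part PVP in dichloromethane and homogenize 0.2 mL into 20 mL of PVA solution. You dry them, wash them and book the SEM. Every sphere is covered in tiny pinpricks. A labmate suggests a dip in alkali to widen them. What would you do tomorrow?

I would make a fresh batch with 0.4 mL of oil phase. Just multiply your bath volume by 0.02. You were at one percent, and spheres made there keep mostly submicron pores even after etching.

Picture pore size plotted against the oil-to-water ratio as a steep hill. At one percent, you're at the foot. At two to two and a half, you're on top, with micron-scale pores. By three, you're down the other side, and the pores are small or gone. So please don't squirt in a whole milliliter.

Now, you may object that water only dissolves about one to one and a half percent dichloromethane. Shouldn't we stay below that? No, because the summit sits a little beyond saturation. Perhaps PVP needs enough time to gather but not enough to escape. That idea remains untested.

The numbers themselves rest on slim evidence, so find the hill under your own conditions. Run 0.3, 0.4, 0.5 and 0.6 mL with everything else fixed, check by FTIR that the PVP washed out, and measure several spheres from each.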